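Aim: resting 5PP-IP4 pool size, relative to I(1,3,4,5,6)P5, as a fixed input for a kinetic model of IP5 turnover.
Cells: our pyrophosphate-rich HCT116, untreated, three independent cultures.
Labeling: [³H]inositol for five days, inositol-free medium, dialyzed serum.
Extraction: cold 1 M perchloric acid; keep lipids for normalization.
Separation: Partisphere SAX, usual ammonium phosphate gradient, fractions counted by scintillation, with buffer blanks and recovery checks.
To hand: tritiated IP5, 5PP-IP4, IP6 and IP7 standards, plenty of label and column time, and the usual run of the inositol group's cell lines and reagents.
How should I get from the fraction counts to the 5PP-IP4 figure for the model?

IP5 and IP6 are large pools, typically tens of micromolar, while 5PP-IP4 is probably a few percent of that or less, even in pyrophosphate-rich cells. On SAX it runs in the neighborhood of those much larger peaks. If IP5 gives 100,000 counts and true 5PP-IP4 gives 500, a tail or minor isomer amounting to just 1% of IP5 would triple my estimate. As a fixed input, that error would pass silently into the fitted rates.

The conversion itself is easy. Each molecule has one inositol ring, so phosphate number needs no correction. Five days spans several doublings, which should bring both pools close to the same specific activity. Lipid normalization cancels in the ratio. Acid hydrolysis is limited by the cold and covered by the recovery checks, and plentiful label makes counting noise manageable.

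What remains is whether the counts in that window belong to 5PP-IP4. A standard shows where the compound elutes, but cannot show that nothing else does. Buffer blanks contain no labeled metabolites, and three cultures would reproduce the same contaminant three times. I need a background containing the cell's other inositol phosphates without this one. Since IP6 kinases make 5PP-IP4, cells lacking IP6K1 and IP6K2 would provide it, and an inositol group may well have that HCT116 line or be able to borrow it. An inhibitor is less decisive, because residual counts could reflect incomplete inhibition.

So I would label the double knockout in parallel and integrate identical windows, positioned with the standards. For each culture, subtract the buffer blank, correct for recovery and counting efficiency, and divide the 5PP-IP4 window by IP5. Then subtract the mean knockout ratio from the mean ratio in your cells, propagating both errors. This assumes that background scales with IP5, which matters more as the subtraction grows.

If the knockout window is essentially empty, the simple ratio stands. If it holds a modest share, use the difference. If it holds most of the signal, give the model an upper bound instead of a fixed pool size.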